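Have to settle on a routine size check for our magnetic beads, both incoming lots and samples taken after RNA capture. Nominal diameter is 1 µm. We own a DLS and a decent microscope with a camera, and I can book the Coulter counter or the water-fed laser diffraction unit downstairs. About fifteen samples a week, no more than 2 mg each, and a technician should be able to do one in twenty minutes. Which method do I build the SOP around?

Build it around the Coulter counter. It sizes 1 µm beads individually, needs only micrograms, and uses saline, which keeps captured RNA hybridised.

1. Fit a 20 or 30 µm aperture, then run a filtered electrolyte blank and a size standard.
2. Keep samples in their process buffer, vortex for a fixed time and dilute to roughly 1 µg/mL just before counting. Don't sonicate post-capture samples, since that erases clumping, and run them promptly, since storage adds it.
3. Count at least 10,000 particles, reporting median diameter and percentage above 1.5 times that of a retained reference lot.
4. Photograph a drop in process buffer under the microscope to catch clumps that could block the aperture and check that the counter agrees.

If booking proves difficult, DLS will flag gross changes, although aggregates skew it. Microscopy alone suffices if only clumping matters. Skip laser diffraction, since water can release RNA and clump loaded beads that were single in SDS lysis buffer, and 2 mg may give marginal signal.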